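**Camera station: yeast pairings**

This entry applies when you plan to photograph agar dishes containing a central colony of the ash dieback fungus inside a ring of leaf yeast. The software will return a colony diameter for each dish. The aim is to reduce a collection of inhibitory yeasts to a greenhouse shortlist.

Most people would sort the exported diameters and keep the smallest. That misses most yeasts that prevent regrowth, since they restrict colonies about as much as other inhibitory yeasts do.

1. **Set up triplicate dishes with at least two pathogen strains.** A yeast that ends one strain's regrowth can leave another largely viable.
2. **Add pathogen-only dishes and rings of non-antagonistic yeast.** Even an inactive neighbor reduces growth, so judge candidates against it.
3. **Photograph before controls touch the wall.** Later images understate inhibition, calculated as 100 × (control diameter − paired diameter)/control diameter.
4. **Replate an equal plug of pathogen from every dish.** After two weeks on fresh agar, record regrowth as a percentage of the untreated control. This step reveals what the first photographs miss.
5. **Note yeast outgrowth, and repeat zeros with washed, yeast-free mycelium.** Stowaway cells or inhibitors might make living hyphae seem dead.
6. **Keep both scores for each strain.** Killers will not necessarily protect plants better, so by default send both killers and reversible inhibitors to the greenhouse once identity and safety are verified.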